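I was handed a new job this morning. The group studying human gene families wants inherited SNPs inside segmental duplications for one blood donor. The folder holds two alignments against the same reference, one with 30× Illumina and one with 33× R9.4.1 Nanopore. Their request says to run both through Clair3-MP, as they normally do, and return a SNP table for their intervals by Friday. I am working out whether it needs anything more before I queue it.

When would I regret using both files? That would be when a thin Nanopore run, around 10×, sits beside ample Illumina. A handful of noisy reads then raises weak candidates and muddies good short-read calls, leaving two or three times the error.

But I have 33× Nanopore, which is enough for true SNPs to gather consistent support. The targets also favour long reads, since short ones often cannot be assigned to the correct copy of a duplication. I can reasonably hope to halve the SNP error there. I will run both together, as requested, and extract the SNPs in their intervals. A later request for genome-wide indels would be a separate decision, and I would favour Illumina alone for that.

Not every lab sees the same benefit, so I will include a control. I will thin a truth genome withheld from training to these depths, call it each way, and score SNPs within duplications. I want the joint value of 1 − F1 to be smaller than that of either platform alone.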